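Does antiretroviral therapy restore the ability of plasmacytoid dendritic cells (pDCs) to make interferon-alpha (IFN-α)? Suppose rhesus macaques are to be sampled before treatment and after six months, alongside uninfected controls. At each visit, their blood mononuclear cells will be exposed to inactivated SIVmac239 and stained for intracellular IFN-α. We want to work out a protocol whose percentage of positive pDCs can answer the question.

Start with one cell. Ignoring degradation, the IFN-α inside it equals the amount made minus the amount secreted. Brefeldin A stops further secretion but retrieves nothing. Staining therefore depends largely on production after the block.

Now consider when production is induced. In macaque mononuclear cells, IFN-α mRNA has risen several hundredfold by two hours, peaks around four, and remains elevated. Waiting many hours to block could thus miss an early burst, although that explanation for weak staining is conjecture.

This suggests adding 10 µg/ml brefeldin A about two hours after stimulation, then staining at 18 hours with unstimulated controls. Comparing visits also requires equal handling, so always stimulate promptly.

Is this certain to improve detection? No. The advantage of early blocking is known only from informal observation, as is the harm from processing delays, which concerns mangabeys. To check, divide draws from several macaques between immediate and four-hour-delayed processing, and block at two, four or eight hours. Choose the schedule with the best signal over background, use it at every visit, and judge recovery against controls handled identically.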